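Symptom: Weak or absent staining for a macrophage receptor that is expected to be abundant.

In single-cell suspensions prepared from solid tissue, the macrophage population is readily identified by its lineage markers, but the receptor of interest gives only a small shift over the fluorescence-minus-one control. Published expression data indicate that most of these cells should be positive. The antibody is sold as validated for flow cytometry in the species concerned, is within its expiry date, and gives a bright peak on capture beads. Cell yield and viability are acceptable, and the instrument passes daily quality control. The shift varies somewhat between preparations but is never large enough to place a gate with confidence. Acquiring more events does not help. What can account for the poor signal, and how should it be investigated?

The likeliest cause is loss of the epitope during tissue digestion. Capture beads bind the antibody regardless of its specificity, so they confirm that the fluorophore works without showing that the antigen is recognised.

The quickest test uses cells that need no digestion and express the receptor, such as peritoneal or bone marrow derived macrophages. Stain them after holding on ice, incubating at 37°C in buffer, or running the full digest. Loss only with enzymes indicates cleavage, so shorten the digestion, omit dispase or trypsin, use purified collagenase, or change clones. Loss with warmth alone suggests shedding or internalisation, which calls for cold processing or, for shedding, a metalloprotease inhibitor such as TAPI-1.

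If even untouched cells stain poorly, titrate the antibody, stain before fixation and try another clone. Include a permeabilised sample, because receptors such as CD206 are largely intracellular.

If the control cells stay bright throughout, suspect that tissue macrophage autofluorescence is hiding the shift. A high unstained signal relative to lymphocytes supports this, and a bright red-excited dye such as APC usually helps.

The fallback is to stain tissue sections, which bypasses dissociation and tests the expectation itself, particularly if the published data measured RNA. Where a real but small shift remains, report median fluorescence against the control instead of percent positive.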